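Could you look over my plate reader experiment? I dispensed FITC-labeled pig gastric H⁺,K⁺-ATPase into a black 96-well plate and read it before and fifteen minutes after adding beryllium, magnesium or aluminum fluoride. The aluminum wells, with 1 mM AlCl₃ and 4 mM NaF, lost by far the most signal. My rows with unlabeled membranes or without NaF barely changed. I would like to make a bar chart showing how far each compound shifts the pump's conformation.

That chart would present probable dye quenching as the largest conformational change. Aluminum fluoride can dim FITC nonspecifically, and your control rows miss this because neither combines dye with the complex.

Drop that bar, and examine the aluminum state through structures or radiolabeled antagonist binding. In potassium-free buffer, add reference wells with 5 mM MgCl₂ and 5 mM phosphate to form true E2P. Calculate 100 × (plateau − baseline)/baseline, corrected for dilution and drift. Compare beryllium and magnesium fluoride with that reference in sign and size, expecting changes under 10%.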